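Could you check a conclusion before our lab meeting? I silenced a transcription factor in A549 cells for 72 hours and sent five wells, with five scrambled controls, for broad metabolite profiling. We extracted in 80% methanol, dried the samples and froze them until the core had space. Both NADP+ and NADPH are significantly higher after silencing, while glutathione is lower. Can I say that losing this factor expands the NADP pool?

The lower glutathione catches my eye, because it means your two sets of extracts differ chemically. NADP+ and NADPH may therefore have survived drying and storage unequally, or ionized differently. Even the direction could be wrong, whatever the p-values. Evidence on how commonly that occurs is thin, so test it directly.

1. See whether precursors, pentose phosphate intermediates and NADP-dependent products contradict a rise. Agreement won't prove one.
2. Repeat the silencing with five wells per group, plus protein and spike wells. Recalibrating old extracts cannot restore losses.
3. Aspirate and immediately add cold acetonitrile:methanol:water (40:40:20) containing 0.1 M formic acid. After three minutes on ice, add 9 µL of 15% ammonium bicarbonate per 100 µL, since lingering acid destroys NADPH.
4. Centrifuge cold and quantify each form by freshly calibrated, targeted LC-MS that day.
5. Spike each form separately at extraction in both groups. Check conversion, and require recovery differences much smaller than your effect.

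Report the new protein-normalized total, its fold change and confidence interval, and any conflict with the screen.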